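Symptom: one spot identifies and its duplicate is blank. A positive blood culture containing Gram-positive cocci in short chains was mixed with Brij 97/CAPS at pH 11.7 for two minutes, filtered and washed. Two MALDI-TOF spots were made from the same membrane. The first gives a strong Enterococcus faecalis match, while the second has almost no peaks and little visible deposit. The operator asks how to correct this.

Treat this as an ordinary transfer fault. The buffer becomes a suspect when a species fails repeatedly although its colonies identify. That can happen with Cutibacterium acnes or Neisseria meningitidis, which are said to lyse and wash through the membrane, and wall type is an unreliable guide to who is affected. Here, however, the same membrane supplied a strong spectrum. Enough cells came through treatment intact, as is usual for E. faecalis.

1. Collect more material from the membrane, or prepare a fresh portion of broth in the same way.
2. Make two new spots, checking that each carries a thin, visible film.
3. Apply 0.5 µL of formic acid, let it dry and overlay with 1 µL of matrix.
4. Read the spots and report under your normal acceptance rules.

There is no reason to replace the buffer or measure cell recovery for this bottle. Performance is not uniform across laboratories, so compare the answer with the routine subculture, which may also reveal a second organism.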